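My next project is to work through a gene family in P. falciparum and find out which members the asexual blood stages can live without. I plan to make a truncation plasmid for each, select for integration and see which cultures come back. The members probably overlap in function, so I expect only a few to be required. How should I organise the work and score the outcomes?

The usual first move would be to repeat any unsuccessful selection, then call the persistent failures essential. But dispensable genes can fail round after round too. With so few required members, even a modest failure rate among all the others could supply most of my list. Repetition won't separate the two groups.

So I need a category called "undetermined (no integrants recovered)", and time set aside to resolve it. I also need several known dispensable targets, to estimate how often disruption fails in my hands.

Growing lines are straightforward. If the protein ends before its functional region and no wild-type locus remains, the gene is dispensable.

For the others, I'll look for verified knockouts first, noting transposon predictions and knockdowns separately because they can disagree with knockouts. Whatever is left gets its functional region excised by DiCre. With episomal recombinase, that means 250 nM rapalog, replaced daily, beside an untreated culture. I'll check excision by PCR and protein loss if detectable, then count parasites through four cycles.

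I'll reserve "essential" for genes whose confirmed inactivation halts multiplication.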